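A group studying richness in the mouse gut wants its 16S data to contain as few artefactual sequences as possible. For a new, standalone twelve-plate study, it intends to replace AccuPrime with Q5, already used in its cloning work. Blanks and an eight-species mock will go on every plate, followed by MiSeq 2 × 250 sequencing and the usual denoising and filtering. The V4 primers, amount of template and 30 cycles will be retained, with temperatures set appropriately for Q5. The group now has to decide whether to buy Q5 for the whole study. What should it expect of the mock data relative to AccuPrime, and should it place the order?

Q5 copies bases more accurately than AccuPrime, which is why it suits cloning. There, however, a molecule usually has only identical neighbours. In a gut sample, it is surrounded by related 16S sequences sharing conserved stretches.

Follow one strand through the reaction. Early on, primers are plentiful, and it is usually copied to completion. Towards cycle 30, products are abundant and reagents are becoming limiting. An unfinished strand can now anneal to another species' amplicon and be extended into a chimera. Would proofreading catch that? It would not, since every added base correctly matches the new template. Chimera formation depends on the enzyme, buffer and how long the reaction spends near plateau, so a better fidelity rating does not guarantee less of it. If Q5 reaches plateau sooner with the same template and cycles, it could make considerably more.

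What happens to each kind of error afterwards? The paired reads overlap almost completely across V4, and denoising absorbs most scattered substitutions, so much of Q5's advantage disappears in processing. Chimeras look like clean, repeated sequences. Filters remove many, but those formed between close relatives can survive and be counted as extra richness.

Being standalone, the study has no older data to stay compatible with, and the temperatures are already being adjusted. Blanks address contamination but cannot reveal chimeras between sample templates. The mock on every plate can, but only after the enzyme has been bought and the samples amplified. Its eight species will also probably understate the problem in gut communities.

The group should expect fewer substitution errors, with a real risk of more chimeras and no improvement in spurious richness. It should hold the order and use its cloning stock to amplify replicate mocks beside AccuPrime under the planned conditions, comparing chimeric reads and false variants surviving the full pipeline at equal depth. If Q5 leaves fewer false variants without an appreciably larger chimera burden, it should buy Q5. Otherwise, it should keep AccuPrime for the twelve plates.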